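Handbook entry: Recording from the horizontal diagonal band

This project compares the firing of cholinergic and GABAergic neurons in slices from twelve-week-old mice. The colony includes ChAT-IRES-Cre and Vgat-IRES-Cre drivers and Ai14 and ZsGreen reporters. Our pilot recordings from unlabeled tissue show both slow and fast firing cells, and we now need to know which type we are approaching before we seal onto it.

1. Choose the label separately for each driver, because this decision matters most. For ChAT-IRES-Cre, use either the Ai14 cross or adult viral injection. Nearly all cells labeled by the cross are usually cholinergic, as are roughly nine in ten or more with virus. For Vgat-IRES-Cre, use virus. Breeding to ZsGreen is easier, but it permanently marks Cre expression at any age and can label most local cholinergic neurons.

2. For injections, order a Cre-dependent AAV carrying only a fluorophore, such as hSyn-DIO-mCherry. Start with serotype 10, which works here, at a few times 10^12 genome copies per ml.

3. Confirm your atlas coordinates with a pilot, then inject about 30 nl unilaterally at around eight weeks of age. Partial coverage is fine because you need few cells. Include Cre-negative littermates and a few mice for histology.

4. Wait four weeks so that expression can build.

5. Immunostain for ChAT whether you bred or injected. In the recording region, divide double-labeled cells by reporter-positive cells, aiming for at least 95% with the ChAT driver. Results are mixed between labs, so your own combination needs testing. For the GABAergic driver, confirm identity with Vgat in situ hybridization.

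6. Inspect every mouse from a cross and exclude any with obvious off-target expression, which occasional animals show. Injected Cre-negative mice should be essentially unlabeled. If they are not, lower the titer or change the batch, since the virus is expressing without Cre.

7. Once these checks pass, cut 250 µm coronal slices in cold NMDG solution. Patch fluorescent cells away from any injection track to avoid damaged tissue, and fill them with biocytin so that you can confirm their identity afterward.

8. If an experimental group receives a chemogenetic virus, label its controls virally too, so that both groups sample the same population.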